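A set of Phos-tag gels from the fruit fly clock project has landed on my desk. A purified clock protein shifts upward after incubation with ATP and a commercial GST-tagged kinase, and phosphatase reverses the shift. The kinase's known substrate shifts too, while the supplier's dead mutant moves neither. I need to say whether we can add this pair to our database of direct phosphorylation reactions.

First I will remove GST from half the enzyme, clear out tag and protease, and compare it with the mock-treated half on both substrates. The existing controls cannot exclude an activity peculiar to the fusion preparation, which could still handle its known substrate normally. Using matched molarities and times in the linear range, I will divide the clock protein's background-corrected shifted fraction by the known substrate's. Matching ratios justify an in vitro entry. If cleavage eliminates just the clock protein's shift, I will record that detectable activity required the tagged preparation.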